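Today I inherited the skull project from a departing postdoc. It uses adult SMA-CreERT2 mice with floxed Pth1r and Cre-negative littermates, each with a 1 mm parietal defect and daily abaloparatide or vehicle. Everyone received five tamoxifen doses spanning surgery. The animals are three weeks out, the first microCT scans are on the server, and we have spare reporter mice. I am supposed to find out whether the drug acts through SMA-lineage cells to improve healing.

I first need to think about which bone these cells make. The driver marks the outer periosteum and advancing edge, which together supply only around 40% of the repair. The rest grows on the dural side, where most cells will keep the receptor and can still respond to the drug.

Even losing half of the targeted bone would give 0.4 × 0.5 = 0.2 of all new bone, and the scanner adds plenty of old cortex to the denominator. I could get similar volumes with a real knockout effect. Cropping to the hole would sacrifice surface growth, and thresholding won't cleanly remove old bone. I need three separate measurements from histology.

This week I will injure reporter mice and give them the same five doses, since a shorter schedule might label different cells. I will record in advance that new bone area at the labeled sites is primary.

At week five I will harvest without scraping either face, decalcify, and take sagittal H&E sections through the middle of each hole. My window will include 0.5 mm of flank, widened uniformly if trial sections require it.

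On coded slides I will follow the cement line, checking stain and collagen orientation, and draw around new bone over the outer cortex, past the cut edge and under the inner cortex. Each mouse gets one average per location.

For each location I will fit genotype, treatment and their interaction. The interaction tells me whether deletion weakens the drug response. Summed new bone and the scan series will be supporting outcomes.

A weaker response at labeled sites with a preserved dural response would fit the hypothesis, though it would leave open whether dural cells need the receptor. Support for this approach rests on few animals, so I will check the shares in our own controls, especially if the surgical records mention torn dura.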